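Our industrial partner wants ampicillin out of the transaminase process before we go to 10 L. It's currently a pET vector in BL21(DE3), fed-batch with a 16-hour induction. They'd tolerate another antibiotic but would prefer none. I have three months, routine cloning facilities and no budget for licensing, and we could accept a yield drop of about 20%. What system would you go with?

I'd move to a kanamycin pET backbone carrying the cer stability element, use kanamycin only for the cell bank and first seed, and run the fermenter without antibiotic. The cer site resolves plasmid multimers, a major cause of loss. Your ampicillin is probably destroyed well before induction anyway, so staying within 20% is realistic.

Keep expression off during growth with defined glucose medium, then induce with about 0.1 to 0.2 mM IPTG at 25 °C. Build a version that also carries hok/sok in parallel, since it kills cells that lose the plasmid. Both elements are decades old, but have your partner check commercial terms, including those for pET and BL21(DE3).

Spend the first month cloning, the second on stability tests and the third on small fed-batch runs against your current process. Passage without antibiotic for 40 to 50 generations, then patch 100 colonies from plain agar onto kanamycin. Loss may only show after induction, so also compare induced cultures of the old and new plasmids, each with and without antibiotic. A marker swap can change burden as well as selection, and only a gain that persists without the drug will carry over. Check fermenter samples too, aiming for over 90% retention at induction. Let activity per litre at harvest decide, because induced cells plate poorly.

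If neither version holds up, keep kanamycin throughout, at around 100 µg/mL in high-phosphate medium. Complementing a deleted essential gene from the plasmid is better if they later ban antibiotics even from the seed, but the strain engineering would make three months tight.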